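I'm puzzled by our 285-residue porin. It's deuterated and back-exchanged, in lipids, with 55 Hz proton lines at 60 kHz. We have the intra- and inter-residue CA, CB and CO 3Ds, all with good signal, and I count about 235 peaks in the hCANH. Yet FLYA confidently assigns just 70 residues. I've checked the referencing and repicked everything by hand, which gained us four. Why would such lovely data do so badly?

My best bet is ambiguity in the sequential links. At this size, those six 3Ds can leave most residues unassigned despite sharp lines. They connect amides only by matching CA, CB and CO shifts, and among 235 mostly beta-sheet spin systems, many match within tolerance. Overlap in the H/N plane also makes it uncertain which carbons belong together. FLYA then finds several equally good solutions and reports little consensus, however carefully you pick.

To check, take 20 unassigned spin systems and count their plausible neighbors. Several each means degeneracy, while none suggests missing peaks or mismatched lists.

For degeneracy, I'd add one complete pair of experiments on the same sample, which might roughly double your coverage:

- If sensitivity allows, and especially if H/N overlap is substantial, record 4D (H)COCANH and (H)(CO)CACONH with non-uniform sampling. Each link then rests on CO and CA shifts known to belong together.

- Alternatively, record 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. These link each amide directly to its neighbors' nitrogen shifts, giving an independent, well-dispersed match. Allow several days each.

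- Define the new experiments in the FLYA library and rerun with all lists, verified assignments fixed, and 50 or so runs with a larger population. Set tolerances from the actual scatter, often about 0.2 to 0.4 ppm for carbon. Account for deuterium isotope shifts, roughly 0.4 ppm for CA and up to 1 ppm for CB, when using protonated statistics.

Two other causes deserve a quick look:

- Incomplete back-exchange can hide protected barrel strands, especially if the protein was never unfolded in H2O. Your count rules out wholesale loss, but scattered gaps leave fragments too short to place. Compare with a protonated sample's fingerprint, and refold in H2O if necessary.

- A wrong experiment definition or axis order can waste a perfectly good list. Look for one spectrum with an unusually low assigned fraction in flya.txt.

Backbone spectra beyond that pair may add little. Rerun with subsets of the lists, and once coverage levels off, check every automated stretch against the spectra and extend by hand. If stubborn stretches remain, amino-acid-selective labeling provides anchors, and side-chain carbon correlations from a protonated sample sharpen residue typing. I'd test the first planes for sensitivity, then spend the next spectrometer slot on one pair.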